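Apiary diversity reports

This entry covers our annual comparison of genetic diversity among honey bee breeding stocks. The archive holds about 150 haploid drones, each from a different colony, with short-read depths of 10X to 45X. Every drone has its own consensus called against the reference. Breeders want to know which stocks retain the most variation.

Archives like ours accumulate from runs with unequal yields, leaving shallow drones looking falsely reference-like.

1. Allow missing calls, because requiring near-universal calls hides the bias by stripping out variable sites.
2. Plot depth against distance to a fixed panel equally related to all stocks. Keep drones where the curve has flattened, since depth distorts them least.
3. Average pairwise differences per jointly called base within stocks, counting invariant bases to obtain per-site diversity.
4. Express stocks lacking two deep drones relative to similar-depth drones from one well-sampled stock, over shared regions, so both carry comparable bias.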